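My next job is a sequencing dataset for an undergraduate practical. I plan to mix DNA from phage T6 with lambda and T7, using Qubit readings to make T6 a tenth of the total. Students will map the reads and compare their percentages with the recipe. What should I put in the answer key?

A key that simply says 10% could mark correct work wrong. T6 has glucosylated, hydroxymethylated DNA, as T4 does, and Qubit-pooled T4 draws around two to three and a half times its intended share in single-stranded ligation libraries. Multiple displacement amplification nearly eliminates it. T6's factor may differ, so T4 is only my starting guide.

I'll read RNase-treated, cleaned T6 and lambda on both NanoDrop and Qubit, looking for a higher NanoDrop-to-Qubit ratio in T6. I'll use single-stranded ligation, draft the key to allow surplus T6, and finalize it from my own mapping.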